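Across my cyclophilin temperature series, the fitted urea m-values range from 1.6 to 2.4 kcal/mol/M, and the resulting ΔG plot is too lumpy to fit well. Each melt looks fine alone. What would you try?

I'd fit the whole series globally with a shared m-value. Since ΔG is m times the midpoint, your 20% scatter in m passes straight into ΔG, and individual melts can look excellent while m trades off against the baselines.

1. Plot midpoint and m separately against temperature. Smooth midpoints with erratic m-values indicate fitting noise. For a quick preview, multiply each midpoint by the average m.
2. Refit with m shared and each melt keeping its own midpoint and baselines. Allow m a linear temperature dependence only if the residuals require it.
3. Inspect the outliers for short baselines. Aim for five or more points on each plateau, and constrain the slopes from neighbouring temperatures where coverage is poor.
4. If the midpoints also jump, sort them by day and stock. Check urea by refractive index and pH at the working temperature, especially with Tris. Use fresh urea and reductant, since cyclophilins commonly have free cysteines.
5. Repeat the worst melt with twice the incubation, alongside a refolding series. Disagreement suggests slow equilibration, especially in the cold, or aggregation.

If m still varies reproducibly, compare CD and fluorescence, since transitions that don't coincide suggest an intermediate and make two-state ΔG values unreliable. Otherwise, fit the stability curve with error weighting, anchoring the warm end with a thermal melt if it's reversible. If the coldest ΔG values level off reproducibly above a fit to the warmer ones, beyond its uncertainty, report them but leave them out, since they may not be two-state and would bias ΔCp low.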